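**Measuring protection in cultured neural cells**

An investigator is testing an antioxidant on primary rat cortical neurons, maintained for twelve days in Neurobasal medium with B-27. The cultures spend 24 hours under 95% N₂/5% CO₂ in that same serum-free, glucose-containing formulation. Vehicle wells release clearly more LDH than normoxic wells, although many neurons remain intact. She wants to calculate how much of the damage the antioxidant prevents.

Readings like these arise when ATP supply falls below demand, ion gradients collapse and damaged membranes let cytoplasmic LDH escape. Enzyme activity in the medium therefore tracks injury.

In proliferating neuroblastoma cells supplied with glucose, removing serum can suppress most of that injury, probably by reducing the ATP used for translation. Those assays should start with full serum. The observation is limited to one line and differs among cell types, so anyone using a dividing line should check both media.

These cultures, however, are primary neurons. They do not divide, they remain in their usual supplemented medium, and no serum is withdrawn at exposure. The standard serum-free procedure is appropriate:

1. Equilibrate the usual medium with the hypoxic gas, and prepare an aerated portion for controls.
2. Apply antioxidant or vehicle, handling the hypoxic and normoxic plates identically, since medium changes can themselves harm neurons.
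3. Include cell-free blanks with and without antioxidant. Add the compound to a sample of lysate as well, to check for assay interference.
4. Expose the cultures for the established 24 hours.
5. Lyse separate wells from every condition with Triton to obtain maximum release.
6. Assay the supernatants and calculate percent release as 100 × (sample − blank)/(maximum − blank).
7. Calculate percent protection as 100 × (V − T)/(V − N), where V, T and N are percent release for hypoxic vehicle, hypoxic treatment and normoxic vehicle.
8. Repeat with independent neuronal preparations, treating each preparation as one replicate.

Confirm in each run that vehicle injury is clear but incomplete and that the antioxidant does not damage normoxic cultures. A reproducible reduction in release can then be reported as protection under these conditions.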